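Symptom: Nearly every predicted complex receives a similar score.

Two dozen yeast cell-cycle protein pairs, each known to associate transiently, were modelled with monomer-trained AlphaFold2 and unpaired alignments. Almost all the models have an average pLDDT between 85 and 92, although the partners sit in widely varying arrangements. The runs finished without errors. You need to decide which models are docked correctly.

Likely cause: Average pLDDT reports that the chains are folded, which is usually true even when docking has failed. Failed poses often have sparse contacts, so the energy between the chains is more revealing.

Remedy: Rescore by interface energy after constrained relaxation.

1. Apply Rosetta FastRelax to relieve clashes. Keep starting-coordinate constraints on both backbone and side chains, without ramping. Allow input rotamers, -ex1, -ex2, His/Asn/Gln flips and hydrogen optimisation.
2. Order the pooled models by InterfaceAnalyzer's REF15 cross-interface energy, lowest first. IRAD is a comparable alternative.
3. Regard about −16 Rosetta units or lower, or −128 or lower for IRAD, as probably correct.

Partial fix: Restricting pLDDT to the interface gains little over pTM. It comes close to energy only for recognising highly accurate poses, so use it as corroboration.

Verification: Results differ between laboratories. Repeat the procedure on related complexes with experimental structures to see whether energy wins there and where the threshold belongs. A passing score does not demonstrate that an untested pair binds.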